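Skimming, I would have taken clean mass spectra as proof that enzymes building iron-sulfur clusters were working normally. In fact, the ammonium acetate used for spraying slows them, perhaps by tying up iron or occupying a substrate site. The proteins look intact while their chemistry lags.

My other reading concerned plant sections. Some antibodies label weakly after high-salt washes, probably because salt disturbs their attachment to wall sugars, and a sound reagent gets blamed. Both times, a bulk component of the solution leaves its mark on a result credited to something else.

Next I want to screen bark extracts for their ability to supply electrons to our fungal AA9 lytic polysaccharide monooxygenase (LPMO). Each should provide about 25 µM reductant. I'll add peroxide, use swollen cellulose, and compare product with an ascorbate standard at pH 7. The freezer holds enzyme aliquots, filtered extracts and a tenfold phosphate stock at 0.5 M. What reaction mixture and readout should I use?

If I reach for that stock, the buffer will outnumber my donors two thousand to one, enough for a faint interaction to dominate. Phosphate would be my acetate or salt, and the extracts my wrongly blamed reagent. I could reject useful donors, although the effect with these particular ones is unknown.

Phosphate can cut the rate at which ascorbate reduces an LPMO's copper about tenfold, and also accelerate inactivation by peroxide. Product reflects the first effect only when re-reduction is limiting, which my scarce donors invite. I'll therefore screen in MOPS with full progress curves. For ascorbate and a few extracts, I'll compare phosphate and Bis-Tris at matched pH, keeping three results apart: reduction by anaerobic stopped-flow fluorescence, initial cleavage rate, and lifetime, checked by adding fresh enzyme at the plateau.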